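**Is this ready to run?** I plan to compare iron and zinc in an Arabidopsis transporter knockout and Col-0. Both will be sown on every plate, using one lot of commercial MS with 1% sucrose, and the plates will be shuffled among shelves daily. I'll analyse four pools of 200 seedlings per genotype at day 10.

**Best answer**

Most people would ask about chamber position, but your shuffling handles that. The weak point is that everything rests on one manufactured mixture. Products carry unspecified differences, and repeats with the same one reproduce its quirks. In bacteriology, two brands of oxidase test can disagree about a single isolate, nobody knows why, and retesting with the same brand won't expose the bias.

Your powder's possible quirk is citrate, which is missing from the standard recipe but present at 50 µM in one product. It can depress seedling iron and create a zinc gap between genotypes. Sharing plates doesn't cancel something that genotypes respond to differently, so you might call a conditional defect a general one.

Before sowing, make baseline MS from individual salts. Divide it, add citrate to 0, 50 and 100 µM, and match the pH. Run both genotypes on all three, then test the genotype-by-citrate interaction for each metal to learn whether your knockout is affected.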